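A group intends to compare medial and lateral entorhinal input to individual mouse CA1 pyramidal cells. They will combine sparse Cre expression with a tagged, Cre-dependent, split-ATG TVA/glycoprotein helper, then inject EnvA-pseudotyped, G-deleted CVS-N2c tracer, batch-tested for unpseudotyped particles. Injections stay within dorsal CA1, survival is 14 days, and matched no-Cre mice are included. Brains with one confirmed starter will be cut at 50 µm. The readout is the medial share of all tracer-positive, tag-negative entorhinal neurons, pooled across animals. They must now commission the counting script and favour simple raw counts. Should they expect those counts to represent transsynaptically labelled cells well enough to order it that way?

For a tracer-positive entorhinal neuron to be misleading, it must have acquired the virus by some route other than spread from the starter. Entorhinal axons run through CA1, so direct uptake at the injection is the obvious candidate. Unpseudotyped particles could do that, but the batch has been tested for them. Leaky TVA could too, since very little receptor suffices, but the split-ATG design strongly suppresses expression without recombination, and the matched no-Cre mice would reveal what remained of either route.

Could an entorhinal cell take up both Cre and helper through its axon? It should then carry the tag and be excluded. Undetectably weak expression remains a small risk, but sparse Cre makes that coincidence rare. Onward spread from ordinary input cells would require glycoprotein they lack, so fourteen days allows label to accumulate without opening further synaptic steps. CVS-N2c is also mild enough that extensive cell loss by then seems unlikely. Confinement to dorsal CA1 and the single confirmed starter address contributions from neighbouring regions.

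That leaves the counting itself. A soma cut by a section boundary can appear twice, so raw profiles overestimate cell number. For a 15 µm soma in 50 µm sections, the inflation could approach 30%. The readout is a share, however, and inflation common to both divisions cancels. Even if medial somata were 18 µm and lateral ones 15 µm, the factors would be about 1.36 and 1.30, moving a true 50% share to roughly 51%. That is small beside the sampling variation I would expect from single-starter tracing, and would not justify stereological correction.

Pooling gives more weight to brains with more labelled cells, and rabies labels only some of a cell's inputs, perhaps unevenly. The result therefore describes the pooled labelled population and need not match synaptic strength or every individual starter. A more elaborate counting method would change neither limitation.

I expect raw counts to represent the transsynaptically labelled cells well enough for this medial share, and the group should commission the simple script.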